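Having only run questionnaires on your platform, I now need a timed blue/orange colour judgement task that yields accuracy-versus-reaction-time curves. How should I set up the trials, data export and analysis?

Use a reaction-time task that records timing in the participant's browser, since questionnaire page timers are too coarse. I can't tell which features your account includes, so look for timed keyboard trials or custom JavaScript. Otherwise, build it in jsPsych or PsychoPy and link from your questionnaire, passing along the participant ID.

1. Show fixation for a random 400 to 700 ms, then a patch of blue and orange dots until response or 1.5 s. Ask which colour dominates, counterbalancing the F and J keys across participants.

2. Start with majority proportions of 52%, 55% and 60%, randomly mixed, and pilot for 75% to 85% accuracy, because the curves need errors. Give 20 practice trials with feedback, then six blocks of 100.

3. Export a CSV with one row per trial, containing participant, block, trial, colour proportion, response, correctness, RT in milliseconds and a timeout flag. Run it yourself and inspect that file before recruiting.

4. Remove responses under 200 ms and report timeouts separately. Within each participant and difficulty, split RTs into five equally populated bins, then plot mean accuracy against mean RT, with confidence intervals across participants. Test differences with a logistic mixed model.

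These curves describe variation in speed under your 1.5 s limit. Even without a penalty, people may accept weaker evidence as time runs out, so accuracy can slide to roughly chance at the deadline, even for easy patches. This isn't universal, so check your pilot for that decline together with rare timeouts, using a curve fitted to single trials because the slowest bin mixes in earlier responses.

If you want to know how forcing speed changes accuracy, vary the deadline across blocks instead, trying 400, 600, 900 and 1,500 ms.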